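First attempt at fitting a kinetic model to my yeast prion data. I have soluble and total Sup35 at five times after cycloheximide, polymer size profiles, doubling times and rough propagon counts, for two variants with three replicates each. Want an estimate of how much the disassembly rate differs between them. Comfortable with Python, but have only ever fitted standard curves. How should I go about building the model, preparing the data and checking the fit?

I'd start with a small nucleated polymerization model tracking soluble Sup35, polymer mass and polymer number. Polymers grow at their ends, fragment in proportion to length, and dissolve below a minimum size. Fragmentation then serves as your disassembly rate. Use synthesis and dilution (ln 2 divided by doubling time) to set the starting steady state, then switch both off for the chase, provided growth stops promptly. Keep elongation running, because polymers still capture monomer. Soluble Sup35 can therefore fall in a weak variant, and a flat curve can mean that release balances capture.

Convert blots to soluble fraction of total, correct for loading proportions, and keep replicates separate. Reduce size profiles to a mean, remembering that signal reflects mass, so longer polymers are overrepresented. Keep propagon counts as a rough check, since they needn't equal polymer numbers.

Use SciPy's solve_ivp inside least_squares, fitting both variants together with residuals scaled by measurement error. Fit log parameters, including the log ratio of fragmentation rates, from about 50 starting guesses. Let elongation differ between variants, but fix the minimum size and try several values.

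Before fitting real data, simulate your design with realistic noise and see whether you recover a known ratio. Afterward, inspect residuals over time and get a profile likelihood interval for the ratio, as three replicates bootstrap poorly. A flat profile means the data can't separate fragmentation from elongation. In that case, fit an exponential approach to a plateau and report the initial slopes as release minus capture, which can't rank disassembly rates. A parallel chase with 3 mM guanidine hydrochloride to inhibit Hsp104 would help constrain capture separately.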